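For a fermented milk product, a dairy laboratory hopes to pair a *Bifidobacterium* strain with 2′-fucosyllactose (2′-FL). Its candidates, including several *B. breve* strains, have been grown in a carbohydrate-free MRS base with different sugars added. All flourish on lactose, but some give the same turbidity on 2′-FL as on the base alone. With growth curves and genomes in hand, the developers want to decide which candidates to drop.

Start from what produces turbidity:

Observed growth = growth on the base + extra growth from the sugar in that base.

Subtracting a control removes the first term, but the second still depends on the base. Replication cannot expose that dependence, and lactose controls bypass the fucosidase. Thus clostridia can appear negative in Reinforced Clostridial Medium although they consume 2′-FL in yeast-Casitone medium. That evidence is narrow and does not establish the same for bifidobacteria, so test it directly.

It follows that the base must vary. Run MRS beside yeast-Casitone, typically 10 g/L Casitone, 2.5 g/L yeast extract, bicarbonate, cysteine, salts, haemin and vitamins. Add 2′-FL at 1%, with no-sugar, lactose, uninoculated and known-user controls in each. Since lag can mimic failure, record 48 hours and calculate, per medium:

ΔA = area under the 2′-FL curve − area under the no-sugar curve.

Compare ΔA with the spread among replicates.

Because turbidity is indirect, also track the substrate, even when ΔA is zero. Separate spent and uninoculated media by thin-layer chromatography with 2′-FL, lactose and fucose references. Accumulation of both fragments demonstrates merely splitting, whereas fucose by itself fits consumption of the lactose. Acetate and lactate above no-sugar levels confirm fermentation.

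Next, an enzyme can act only on sugar it reaches. Before trying further bases, locate an intact GH95 fucosidase gene in each negative, then check both its secretion signal and the presence of a fucosyllactose transporter with its binding protein. If either exists, another medium is worth trying. *B. breve* commonly keeps GH95 inside the cell, so strains lacking the transporter should fail to grow alone on 2′-FL without any masking.

The verdict for each candidate follows. Substrate loss with extra growth or acids in any base means "user", qualified by medium and extent. Flat growth in one base means "undetermined". Intact substrate across bases, while the known user consumes it, means "use not detected" under the listed conditions.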